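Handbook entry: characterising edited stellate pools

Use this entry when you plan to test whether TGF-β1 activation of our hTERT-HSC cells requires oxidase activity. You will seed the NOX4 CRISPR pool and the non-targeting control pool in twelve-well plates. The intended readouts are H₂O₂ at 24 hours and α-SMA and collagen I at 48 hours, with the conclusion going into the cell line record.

1. Include scrambled and NOX1 siRNA in both pools, with and without TGF-β1. NOX1 sustains activation at unchanged expression, so the knockout alone can falsely suggest independence.
2. Blot for NOX1, because an unsuccessful knockdown tests nothing.
3. Compare H₂O₂ / (mg protein × hours) between pools. NOX4 loss removes the induced rise but lifts the baseline, which fold changes conceal.
4. Check each pool yourself, since other labs' results are mixed.
5. Record the oxidases as redundant when marker induction withstands each single depletion but is impaired by both together.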